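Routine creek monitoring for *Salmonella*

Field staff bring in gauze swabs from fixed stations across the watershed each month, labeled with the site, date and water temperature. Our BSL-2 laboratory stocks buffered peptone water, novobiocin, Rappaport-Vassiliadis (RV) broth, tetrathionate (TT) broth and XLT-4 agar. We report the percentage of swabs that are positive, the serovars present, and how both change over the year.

Most people would pre-enrich, plate the two broths, and call the swab negative if neither yields *Salmonella*. However, both can fail while the pre-enrichment holds culturable cells, potentially costing a tenth or more of positives. Steps 3 and 7 matter most.

1. Shake each swab in 100 mL buffered peptone water with 40 mg/L novobiocin at 42°C for 20–24 hours, so that sparse cells multiply.
2. Transfer 1 mL into 10 mL TT and 0.1 mL into 10 mL RV to suppress competitors. Incubate for 20–24 hours at 37°C. Standard methods hold RV near 42°C, so record your choice.
3. **Streak the pre-enrichment directly onto XLT-4 that same day.** This bypasses the broths and avoids storage losses. Otherwise, refrigerate it and streak it if both broths fail.
4. If available, inoculate modified semisolid RV with 0.1 mL pre-enrichment and incubate at 37°C for 20–24 hours, because it can recover additional isolates.
5. Streak each broth and any spreading semisolid growth onto separate XLT-4 plates, keeping routes distinguishable. Incubate all plates at 37°C, reading at 24 and 48 hours to catch slow colonies.
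6. Purify up to three suspects and confirm by agglutination or PCR, since appearance can mislead.
7. **Record "not detected" only when every route, including the direct plate, is negative.** Any confirmed isolate counts. Direct-only positives often fail amplicon-based serotyping, so retain them with the serovar missing.
8. Each month, divide positives missed by both broths by all positives, and plot prevalence with and without them. Months of poor broth recovery can resemble seasonal absence, and healthy controls cannot expose losses of stressed cells.
9. Keep the routes constant so that months remain comparable.

The evidence is narrow, and cell stress is an untested explanation. Gains may differ with RV at 42°C, or with plain pre-enrichment at 37°C, where competitors could overgrow direct plates. Step 8 measures our own gain.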